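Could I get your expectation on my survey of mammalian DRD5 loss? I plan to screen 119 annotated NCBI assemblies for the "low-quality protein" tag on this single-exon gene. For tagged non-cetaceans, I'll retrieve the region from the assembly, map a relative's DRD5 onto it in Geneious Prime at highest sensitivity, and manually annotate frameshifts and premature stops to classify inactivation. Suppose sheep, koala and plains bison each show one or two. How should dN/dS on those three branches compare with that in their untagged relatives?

If these genes died long ago, dN/dS should rise towards 1. But are the disruptions real? That tag means NCBI corrected its gene model around a problem in the assembly, so your screen also selects for sequencing errors. Remapping onto the same assembly just finds those errors again. Across 119 genomes I'd expect some, and one or two lesions fits that better than prolonged decay. A very recent loss is possible, but would barely shift a whole branch's ratio.

So I expect low dN/dS in all three, much like their relatives, and probably intact genes. Check each lesion against raw reads, an independent assembly or Sanger sequencing before calling a loss.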